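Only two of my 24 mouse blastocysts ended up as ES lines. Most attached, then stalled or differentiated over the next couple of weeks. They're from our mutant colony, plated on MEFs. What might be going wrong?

My best bet is the culture conditions, especially if you're using serum/LIF, where two from 24 is unsurprising for B6 and many other non-129 backgrounds. In order, I'd consider these:

1. The medium may be allowing differentiation. Use N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 1,000 U/ml LIF, which often gives lines from over half of good blastocysts. Freeze early, as prolonged 2i erodes imprints.
2. The first split may be late or harsh. Pick the inner cell mass outgrowth around day five to seven, before endoderm covers it, and dissociate with Accutase into small clumps in one 96-well. Passage again when colonies appear, usually three to five days later.
3. The feeders or LIF may be poor. Plate inactivated MEFs a day or two beforehand, use fresh LIF and test for mycoplasma. An established ES line seeded sparsely should reveal trouble within a week.
4. The mutation may impair self-renewal. Genotype both lines and, next time, material from failed outgrowths. With heterozygous parents, a recessive effect would explain only about a quarter of the embryos.

Run wild-type blastocysts of the same background alongside. If both groups struggle, keep working on the culture and try removing the trophectoderm by immunosurgery. If only homozygotes fail, derive conditional lines and delete the gene afterwards.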